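Precipitating a precursor with ammonium sulfate and dissolving it in 8 M urea is a common way to help import into isolated yeast mitochondria, but it can backfire. For reticulocyte-translated dihydrofolate reductase (DHFR) fusions, it lowers import with the strong Oxa1 and Su9 presequences and raises it with the weak Atp5 presequence. The shifts erase Oxa1's advantage over Atp5, so routine denaturation hides a real difference between presequences.

Why import falls is unsettled. The treatment may strip off helpful lysate factors: the co-chaperone TOMM34 binds the Oxa1 presequence and supports import of untreated Oxa1-DHFR. Alternatively, the precursors may simply aggregate during precipitation or on dilution from urea. Don't count on either precipitation or urea alone being harmless.

Leave Oxa1 and Su9 fusions in their lysate, and add it last. Oxa1-DHFR held at 100-fold dilution at 30°C without mitochondria aggregates within ten minutes and imports much less well. It also imports less well into mitochondria lacking the receptors Tom70 and Tom71, so use a strain that has them. Neither condition impairs Atp5-DHFR import, and neither effect is established for Su9.

A workable reaction uses 50 µg of mitochondria, prewarmed for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH. Start it with 1% lysate by volume, and stop it after 5 or 15 minutes by tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Digest external protein with 100 µg/ml proteinase K for 30 minutes on ice, then add 2 mM PMSF.

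If you must predilute Oxa1-DHFR, include 30 mg/ml bovine serum albumin, which reduces aggregation and preserves import. Purified TOMM34 at 3 mg/ml also improves its import, whereas albumin at that lower concentration gives no clear benefit. Neither is an established rescue for urea-treated precursor.

Whether denaturation helps or harms remains open for other presequences, other passengers and purified precursors, so don't predict the outcome from presequence strength alone. Before denaturing any substrate to boost import, run equal inputs of untreated and treated precursor from one preparation side by side, at your intended time and temperature. Include input lanes, proteinase K digestion and a control without membrane potential, to confirm that the protected band reflects import.

To compare presequence strength, leave every construct untreated, even those that would gain. For yield, denature only if it gives more protected mature protein.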